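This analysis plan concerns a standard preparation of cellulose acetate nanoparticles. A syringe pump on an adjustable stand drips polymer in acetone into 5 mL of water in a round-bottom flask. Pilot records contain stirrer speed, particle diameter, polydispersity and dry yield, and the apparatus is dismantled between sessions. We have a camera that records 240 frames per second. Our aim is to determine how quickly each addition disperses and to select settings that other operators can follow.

We will clamp the needle 0, 1.5 and 3.5 cm above the liquid and run every height at 250, 500 and 750 rpm. A speed-only comparison would miss a potentially larger influence: a short fall can accelerate mixing around five- to eightfold, compared with three- to fivefold from twice the speed. Because slow stirring can cancel that gain, we will estimate the height effect separately at each speed.

Each condition will receive at least four filmed additions of one drop of equivalent base to acidified methyl red and thymol blue, backlit through a flat-sided water bath. Our signal will be the standard deviation of normalised green intensity in a fixed region. The endpoint will be its 95% approach to the average over the closing ten frames. Differences within replicate scatter will count as unresolved.

The expected ratios may not transfer to our flask or to continuous dripping. Final selection will therefore rest on size, polydispersity and yield from real batches, and the protocol will state both height and speed.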